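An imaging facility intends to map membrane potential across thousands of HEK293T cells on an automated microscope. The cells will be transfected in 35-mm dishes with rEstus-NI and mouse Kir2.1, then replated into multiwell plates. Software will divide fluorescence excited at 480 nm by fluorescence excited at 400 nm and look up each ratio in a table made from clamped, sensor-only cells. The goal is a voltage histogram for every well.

Replace the sensor with rEstus2s-A79W before building the lookup table. Transfect 0.5 µg of its DNA and 0.5 µg of channel DNA per 35-mm dish.

**1. Why doesn't taking a ratio make the original plan safe?**

A ratio compensates for the amount of sensor, but overexpressed Kir2.1 changes how ASAP-type sensors respond. The mouse channel roughly halves the rEstus-NI response, moves its midpoint positive and distorts its 480/400 nm ratio. The loss also differs widely among cells, so both the position and the width of a histogram could mislead.

**2. Is the replacement certain to work?**

Not in every setup. With mouse Kir2.1 in HEK293T cells at the stated dose, A79W virtually abolishes interference in rEstus2s, with slightly slower kinetics. Protection is not established for other doses, cell types or channel species. Check any such change, and test your ratio readout while making the table:

- Prepare cells with sensor plus channel, and controls with equal sensor DNA plus filler plasmid.
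- Clamp several of each from −120 to +80 mV, imaging at both wavelengths. Confirm channel current in the co-transfected group and include strong expressers.
- Keep the setup if response size, midpoint and scatter agree.
- Otherwise, test nonconducting Kir2.1-V302M. If distortion remains, change the sensor or channel and repeat. If it vanishes, examine clamp quality and the mutant's expression.

This comparison detects interference without identifying its mechanism.

**3. What if the facility must keep unmodified rEstus-NI?**

Run the comparison first. If it shows interference and Kir2.1 is only there to hyperpolarize, try chicken Kir2.2, rat Kir1.1 or human TASK3 at the same dose. Each costs about a tenth of the response or less, but their suitability for setting resting potential is unsettled, so measure that too. Calibrating at matched Kir2.1 expression has no proven benefit and leaves the scatter. Reserve it for when neither construct can change.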